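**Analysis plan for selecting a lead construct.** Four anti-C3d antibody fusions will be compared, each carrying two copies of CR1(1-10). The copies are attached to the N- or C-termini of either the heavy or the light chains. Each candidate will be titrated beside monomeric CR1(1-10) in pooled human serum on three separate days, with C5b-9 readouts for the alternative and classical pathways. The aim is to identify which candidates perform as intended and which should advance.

**Endpoint.** We will calculate R = IC50(monomer) / IC50(candidate) within each plate, using moles of intact protein, matched serum dilution and curves that reach both plateaus. Log R will be averaged across days. Pathways will never be pooled.

**Benchmarks.** For the heavy-chain C-terminal format, which is expected to perform best, the benchmark is about 6-12 in the alternative pathway and about 2 in the classical pathway. A common benchmark of 2, based on domain count, would make an underperforming construct look successful. Tethered units probably bind adjacent C3b molecules in the alternative pathway, whereas C4b-based classical convertases show no similar synergy. N-terminal formats may be weaker, particularly in the classical pathway.

**Decisions.** Candidates will be ranked within each pathway. Any with an alternative R of 1-3 will be examined for clipping before its geometry is blamed. Leading candidates will be confirmed by hemolysis.

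**Limitations.** The benchmarks come from one protein family, and the mechanism is inferred. Single-CR1 and untargeted bivalent Fc controls will separate valency from targeting, and C3d binding will be measured directly.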